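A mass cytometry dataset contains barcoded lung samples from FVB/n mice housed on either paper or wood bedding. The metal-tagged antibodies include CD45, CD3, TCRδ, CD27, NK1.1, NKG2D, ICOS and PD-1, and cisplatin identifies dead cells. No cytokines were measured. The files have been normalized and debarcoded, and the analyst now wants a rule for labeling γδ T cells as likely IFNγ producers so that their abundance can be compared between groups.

Each ion count reflects antibody bound to a cell. It carries information about cytokine bias only through the way that the antigen is distributed among subsets, whichever instrument reads it.

Let p be the fraction of γδ T cells that are CD27⁺ and IFNγ-biased. Let a be their probability of exceeding the NK1.1 threshold, and let b be that probability for CD27⁻, IL-17-biased cells. The two groups contribute pa and (1 − p)b to the positive events. The CD27⁺ share of NK1.1⁺ events is therefore

q = pa / [pa + (1 − p)b].

It follows that q exceeds p only when a exceeds b. That condition holds in C57BL/6J, which explains the marker's reputation. In FVB/n the inequality runs the other way, with NK1.1 notably high on lung Vγ6⁺ cells. Since p is already below one half in lung, q should be smaller still, and an NK1.1 rule would mostly label IL-17-biased cells.

Demanding both markers retains just a fraction a of the true CD27⁺ cells. Stray Vγ6⁺ cells may pass more readily, so purity can fall along with the count. This leads to the following procedure.

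1. Restrict the data to intact, cisplatin-low singlets expressing CD45, CD3 and TCRδ.
2. Define CD27 positivity with a metal-minus-one control.
3. Label every CD27⁺ event as IFNγ-biased irrespective of NK1.1, and divide by each animal's γδ total. Do not require NKG2D or ICOS, which both favor CD27⁻ cells.
4. Revisit the threshold if many labeled events have strong CD3 and PD-1 signals, suggesting Vγ6⁺ cells.
5. Estimate a and b from your own NK1.1 versus CD27 plots, because the reversal has a narrow evidence base covering only two strains.
6. Test the labels on fresh, fluorescence-sorted fractions by staining for IFNγ and IL-17A after three hours with PMA, ionomycin and brefeldin A.

The algebra does not say whether NK1.1 predicts secretion within the CD27⁺ group, which remains unknown. Some CD27⁻ cells also express Ifng, so the label indicates a tendency.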